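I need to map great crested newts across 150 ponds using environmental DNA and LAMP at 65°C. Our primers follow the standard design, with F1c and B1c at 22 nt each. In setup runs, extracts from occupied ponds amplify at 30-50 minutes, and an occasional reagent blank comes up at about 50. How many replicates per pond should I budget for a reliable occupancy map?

Improve the assay before budgeting, because extra replicates also collect false detections. Trimming both F1c and B1c from their 5′ ends often reduces background or speeds amplification. Try four pairs with both segments near 17, 15-16, 14 and 12 nt (Tm about 57 down to 40°C), changing nothing else. Run replicate positives and blanks for 90 minutes, and keep the fastest of the cleanest pairs. Success varies by primer set, so check about 20 negatives and dilutions in pond extract. Then calculate replication from those detection and false-positive rates.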